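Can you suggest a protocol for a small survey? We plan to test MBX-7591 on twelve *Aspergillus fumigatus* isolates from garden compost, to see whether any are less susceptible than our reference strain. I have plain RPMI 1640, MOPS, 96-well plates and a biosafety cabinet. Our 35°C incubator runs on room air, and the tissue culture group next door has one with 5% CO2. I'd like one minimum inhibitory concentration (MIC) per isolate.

Standardize the spore inoculum first, because unequal starting densities can masquerade as differences between isolates. Then run everything in your own incubator.

Borrowing the CO2 incubator would matter for *Cryptococcus neoformans*. MBX-7591 inhibits that yeast in broth under 5% CO2 and scarcely touches it in air, so it needs parallel plates and two reported MICs. All your isolates are *A. fumigatus*, in which CO2 does not alter the compound's activity. One atmosphere answers your question.

1. Grow the isolates and reference strain on the same agar for the same time. Harvest the spores in the cabinet and count them.
2. Buffer the RPMI to pH 7 with 165 mM MOPS. Keep it free of added fatty acids, because oleic acid blunts MBX-7591.
3. Make twofold dilutions bracketing 2 µg/mL, the approximate MIC for this species. Extend several steps each way, as far as solubility allows, and keep the solvent concentration constant.
4. Inoculate each strain to the same final density, such as 25,000 spores/mL in 200 µL per well. Give each strain a drug-free well, and put medium-only wells and a reference row on every plate.
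5. Incubate for 48 hours at 35°C in air.
6. Confirm that the drug-free wells have grown and the medium-only wells remain clear. Then record the lowest concentration that prevents visible growth. If an isolate grows throughout, record its MIC as greater than the highest concentration.
7. Repeat with fresh spores on another day, as you would for any MIC survey.

Regard a twofold difference from the reference as ordinary assay variation. Report the air MIC for every isolate, and flag as less susceptible any that consistently needs at least four times as much compound as the reference.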